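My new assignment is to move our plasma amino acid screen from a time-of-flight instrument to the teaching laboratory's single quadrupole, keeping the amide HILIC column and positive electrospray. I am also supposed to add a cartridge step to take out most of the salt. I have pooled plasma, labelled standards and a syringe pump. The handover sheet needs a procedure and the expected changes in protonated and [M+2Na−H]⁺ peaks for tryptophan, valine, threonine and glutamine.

I cannot assume that less sodium means smaller adducts. Their area is roughly proportional to recovery × ionization efficiency × adduct fraction, and sodium suppresses ionization in the source, whichever analyser follows. Even with over 90% removed, enough can remain to form adducts while efficiency rebounds.

I will first locate the sodium formate cluster at m/z 226.95. If threonine and glutamine elute after its peak, I predict larger adducts. Early, less polar tryptophan should give a smaller one, and valine may not move. Many protonated peaks should grow. The evidence is thin and the mechanism unproven, so I need to check it this way.

1. I will precipitate 100 µL of plasma with 300 µL of cold acetonitrile.
2. I will load the supernatant onto a conditioned 30 mg mixed-mode strong cation exchanger and save the flow-through.
3. I will elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Concentrated ammonium buffer would release the sodium.
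4. I will pool all three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile.
5. I will compare absolute areas with matched, precipitated-only extracts, treating the sodium cluster, protonated ions and adducts separately.
6. I will infuse labelled analytes after the column during injections of both extracts and a solvent blank. Plotting 100 × (extract signal / blank signal) − 100 against time for each ion shows suppression as negative values. Comparing extracts at each retention time shows which effect dominates.
7. I will spike eight levels and require at least five within ±15% of nominal, since adduct responses can saturate.

I also need an extraction blank, because plasticizers may suppress early peaks. The sheet should warn that the cartridge can retain nearly all choline and thiamine and some arginine, and that cell extracts with a narrower sodium band may mostly do better without it.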